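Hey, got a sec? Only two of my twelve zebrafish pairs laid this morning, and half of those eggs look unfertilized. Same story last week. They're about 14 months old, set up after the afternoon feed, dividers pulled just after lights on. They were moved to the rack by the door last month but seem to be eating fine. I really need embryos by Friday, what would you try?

I'd suspect the move, since door traffic and corridor light at night can upset spawning. Put them back on a quiet rack today, and check for stray light and water at about 28°C. Age may be contributing, especially to the poor fertilization.

They may take a week or two to recover, so for Friday, borrow proven fish aged 4 to 10 months. If you need your own line and an outcross will do, pair your females with young males.

Add a daily brine shrimp feed and set up plenty of rested fish on Thursday, two females per male, in tilted tanks. Give them fresh, shallow water when you pull the dividers, then leave them alone. Ask a neighbouring lab now for backup embryos, and start raising replacements.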